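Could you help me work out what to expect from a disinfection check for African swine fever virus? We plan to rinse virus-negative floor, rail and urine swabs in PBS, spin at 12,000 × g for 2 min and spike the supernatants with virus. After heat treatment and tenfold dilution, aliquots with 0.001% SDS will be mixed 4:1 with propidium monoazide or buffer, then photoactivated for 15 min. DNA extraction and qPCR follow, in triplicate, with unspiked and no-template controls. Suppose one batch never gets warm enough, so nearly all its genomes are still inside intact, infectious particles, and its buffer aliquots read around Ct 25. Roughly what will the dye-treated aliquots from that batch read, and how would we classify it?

Propidium monoazide is largely excluded from intact virus particles. It binds free DNA and DNA inside damaged particles, and light then attaches it covalently, preventing amplification. The trace of SDS helps it enter damaged particles, but at less than 0.001% after mixing it should leave intact ones essentially sealed. Your spin comes before spiking, so it removes debris that could shade the dye without removing any of the added virus.

In the underheated batch, almost all the genomes are protected, so the dye-treated aliquots should also read about Ct 25, perhaps up to a cycle later because of a little exposed DNA and ordinary replicate variation. Even if a tenth of the genomes were accessible and completely blocked, the shift would be only about 0.15 cycles. Both sets get the same 4:1 dilution, so that adds no difference.

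With negative unspiked and no-template controls, classify the batch as positive for intact, potentially infectious virus. It has failed the disinfection check.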